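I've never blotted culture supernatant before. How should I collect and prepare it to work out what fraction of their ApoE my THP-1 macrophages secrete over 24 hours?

Collect the medium and cells from the same well, and blot a known proportion of each. Differentiate about a million cells per well in a six-well plate, rest them for a day without PMA, wash three times, and add 1 ml of serum-free medium, since serum albumin distorts lanes and bovine ApoE may cross-react. Lyse a spare well now for a baseline.

At 24 hours, collect the medium into low-binding tubes with protease inhibitors and record its volume. Spin at 300 g for five minutes, then respin the supernatant at 2,000 g for ten. Rinse the cells and lyse them in 200 µl of 1% Triton X-100 buffer with protease inhibitors.

Secreted ApoE is often more sialylated than cellular ApoE, and the monoclonal WUE-4 under-detects sialylated forms, making the secreted fraction look too small. Other antibodies may be unaffected, so check yours: incubate aliquots of medium and lysate with and without broad-specificity neuraminidase for an hour at 37°C, before adding any SDS. If signal rises, quantify digested samples.

Try 20 µl of neat medium beside 4 µl of lysate (2% of each), heated in reducing sample buffer at 95°C for five minutes. If the 34 kDa band is faint, precipitate the medium after digestion with 10% TCA and deoxycholate carrier, then wash with cold acetone. Spin filters also work, but ApoE sticks to them, so check recovery either way with a spiked sample.

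Include a dilution series to confirm linearity, sum the ApoE bands, scale each signal to the whole well, and divide medium by medium plus lysate. This gives the share outside the cells at 24 hours; accounting for degraded ApoE requires a pulse-chase. Check LDH release too, because leakage from dying cells looks like secretion.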